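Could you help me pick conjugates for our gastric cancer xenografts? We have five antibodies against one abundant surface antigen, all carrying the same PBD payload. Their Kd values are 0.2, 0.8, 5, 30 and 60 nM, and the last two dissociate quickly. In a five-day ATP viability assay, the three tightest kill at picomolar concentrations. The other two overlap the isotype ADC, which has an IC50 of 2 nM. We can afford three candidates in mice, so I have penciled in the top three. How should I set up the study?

Give one of those places to a weaker binder, because your assay could not show whether it works.

Estimate receptor occupancy as C/(C + Kd), with C set to the isotype IC50. At 2 nM, ignoring avidity, your 30 and 60 nM binders occupy about 6% and 3% of receptors. Pinocytosis or free payload kills the cells before these antibodies engage much target. Yet either could be your best ADC in a tumor, where tight binders tend to be trapped beside vessels and cleared faster through their target.

1. Qualify all five on internalization, specific cell binding after conjugation, and conjugate quality. Titrate binding well above Kd, to around 1 µM for the weakest. Drop only those that fail these checks.
2. Add an antigen-negative line to the viability assay, and use the curves only to describe payload sensitivity and background killing.
3. Fill your three places with a spread of affinities, such as 0.2, 5 and 30 nM, covering different epitopes if possible.
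4. Give equimolar doses at matched drug loading. Include vehicle and the isotype ADC, which establishes whether tumor control depends on the target.
5. Lower the dose in roughly threefold steps until the candidates separate, and follow tumors for six to seven weeks. A high dose or an early finish can make all three look equally good.
6. Stain satellite tumors for human IgG at 24–72 hours to see penetration. Measure circulating antibody for at least three weeks, since first-week exposure can look identical.
7. Choose on lasting control at low doses and on tolerability. Even the most effective antibody may need a gentler payload.

The evidence favoring moderate binders is narrow and gives no optimal Kd, so let your low-dose groups decide. If your antibodies do not bind the mouse antigen, the model will also miss target-mediated uptake in normal tissue.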